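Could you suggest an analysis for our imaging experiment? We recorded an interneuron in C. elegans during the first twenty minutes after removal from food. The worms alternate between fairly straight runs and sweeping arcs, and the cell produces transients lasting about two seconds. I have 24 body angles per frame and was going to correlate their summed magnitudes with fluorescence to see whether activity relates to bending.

The alternation between runs and arcs matters most here. Worms tend to exchange regular undulation for turning, so your sum could barely move while the gait changes. Even signed or phase-based measures can overlook this.

Fit principal components to wild-type postures from both behaviors. Reconstruct every frame using only components one and two to get undulation, then subtract that from the original angles to get turning. Add up each mode's absolute angles. Within forward movement, average these two amplitudes around the transient peaks, even if their correlations with fluorescence over the whole recording are negligible.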